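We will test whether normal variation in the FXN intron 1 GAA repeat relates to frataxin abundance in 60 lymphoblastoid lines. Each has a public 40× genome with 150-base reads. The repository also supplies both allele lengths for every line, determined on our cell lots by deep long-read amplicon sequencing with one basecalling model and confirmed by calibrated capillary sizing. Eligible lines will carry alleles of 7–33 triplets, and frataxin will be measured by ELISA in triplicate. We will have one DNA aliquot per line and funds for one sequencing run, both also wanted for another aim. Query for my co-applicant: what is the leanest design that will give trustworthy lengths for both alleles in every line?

The analysis needs two repeat lengths per line, measured in the material whose frataxin will be assayed. The repository already supplies these, so new sequencing is justified only if there is a credible way for those values to be wrong that another run would correct.

Long-read amplicon sequencing can miscount repeats through polymerase slippage or basecalling error. Here, however, the tracts span only 21 to 99 bases, coverage is deep, and one basecalling model was used throughout. Depth and consistency would not remove a systematic bias, but calibrated capillary sizing does not depend on basecalling, and it agrees. Stutter can complicate alleles one triplet apart, although it is generally manageable at these lengths, and an occasional one-triplet error would barely affect an association across this range.

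Both methods use PCR, so both could miss an allele because of a primer-site variant or a large expansion, making a heterozygote appear homozygous. That cannot readily explain lines with two distinct lengths, and true homozygotes are expected because a few short alleles are common. Nothing stated suggests excess homozygosity or recruitment from ataxia families, and another amplicon run would share the same weakness. Drift in culture is also unpersuasive, since normal-length alleles are largely stable and the measurements came from the project's own lots.

The public genomes would be a weaker source of lengths. A 99-base tract leaves only 51 bases of flank in a 150-base read, so spanning reads become scarce for the longest alleles, and the surrounding Alu sequence complicates mapping. Recalling genotypes from them would not improve on two concordant targeted measurements.

Use the repository's two allele lengths for every line as supplied, with no new genotyping. I am confident they are accurate enough for this study. Give the DNA aliquots and the sequencing run to the other aim.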